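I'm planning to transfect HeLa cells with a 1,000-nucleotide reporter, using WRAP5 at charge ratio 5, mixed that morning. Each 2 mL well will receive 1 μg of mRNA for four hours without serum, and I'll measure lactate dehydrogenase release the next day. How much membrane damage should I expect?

You should consider a mixture's age whenever its ingredients can keep interacting. Some vaccine proteins, for example, lose their recognisable shape over days in warm adjuvant, by an unknown route.

With WRAP5 the change is helpful. At 2 μg per well, fresh particles make cells leak, whereas particles refrigerated for one to three months tend to be gentler and still express. Excess free peptide is probably responsible for the damage. But ageing can only help if the dose is high enough to do harm in the first place.

Yours is 1 μg in 2 mL, which these cells tolerate even from a fresh mix. Expect release close to that of untreated wells. Mix that morning with 3 nmol of peptide per well, and transfect as planned.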